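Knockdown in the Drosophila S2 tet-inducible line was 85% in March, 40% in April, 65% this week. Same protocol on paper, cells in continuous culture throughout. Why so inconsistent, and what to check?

My best bet is variable induction, on top of drift from continuous culture. Stable S2 lines are usually mixed populations whose expression changes with passage, but drift alone would tend to give a steady decline, so the rebound suggests that conditions or the assay vary too.

- Tetracycline degrades in light and in solution. Make a fresh stock, freeze single-use aliquots and replenish it every two days, or use doxycycline.
- Cell density affects growth and therefore protein depletion. Seed log-phase cells at about 1 million per ml and harvest at a fixed time.
- Poor responders can take over. Check that selection was maintained and whether the serum lot changed, since tetracycline contamination can cause leaky knockdown and lower your uninduced baseline.
- Measurement may explain some of the spread. Rerun any saved samples together, using a dilution series for blots or two reference genes for qPCR.

The quickest test is to induce an early frozen vial and the current culture side by side, each with old and fresh inducer, plus uninduced and parental controls. If fresh inducer restores knockdown, blame the stock. If only the early cells work, it's drift. If both do poorly, check serum and mycoplasma.

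Afterwards, bank plenty of good cells and rethaw every six to eight weeks. Without an early stock, reselect and clone, or treat directly with dsRNA.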